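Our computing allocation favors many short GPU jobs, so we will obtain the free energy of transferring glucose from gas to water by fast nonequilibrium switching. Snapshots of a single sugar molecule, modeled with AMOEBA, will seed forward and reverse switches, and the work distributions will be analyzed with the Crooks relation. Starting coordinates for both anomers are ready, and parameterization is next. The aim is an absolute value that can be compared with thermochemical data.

Use the oxygen quadrupoles at their full gas-phase size, with no added scaling on hydrogen. After running Poltype2 with grid-based distributed multipole analysis, read the finished parameters against the unscaled set. Wherever a factor of 0.7 has been applied, divide the whole quadrupole by 0.7 before generating snapshots.

Fast switching converges to the same answer as equilibrium windows, so it inherits the same force-field bias. The conventional 0.6–0.7 factor, borrowed from small alcohols, weakens each hydroxyl's hold on water. Work distributions can overlap well while the answer sits about 4–6 kcal/mol above the usual experimental estimate.

Express all three legs in the switching-off direction, and subtract the two aqueous legs, electrostatic and van der Waals, from the vacuum electrostatic leg. Repeat the whole procedure three times for an uncertainty, and combine α and β in a 36:64 ratio.

Because the experimental estimate is not firm, also inspect the equilibrium trajectories for about 11 sugar–water hydrogen bonds within 3.5 Å and above 145°. Revalidate before going beyond about 0.5 mol/kg, as unscaled quadrupoles aggravate slow diffusion at high concentration.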